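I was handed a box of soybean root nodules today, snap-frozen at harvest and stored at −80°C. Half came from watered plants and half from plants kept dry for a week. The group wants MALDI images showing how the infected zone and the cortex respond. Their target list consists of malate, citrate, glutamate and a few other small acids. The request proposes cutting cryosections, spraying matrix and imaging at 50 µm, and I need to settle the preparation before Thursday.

Frozen nodules make me pause, because they can give no signal when the job is to release N-glycans with an enzyme. The glycoproteins may wash away or their glycans may stay inaccessible, although the cause is untested and results between labs are mixed. For that job, I would default to formalin and paraffin, keep the slides acidic for PNGase H+, and check a pilot.

These targets, however, are free metabolites. Nothing has to be released from a protein, and there are no washes to survive. Fixative, ethanol and xylene would extract the very compounds I am meant to map. Cryosections are right, so I will proceed as requested.

1. I will let the nodules equilibrate in the cryostat at about −20°C and mount them with a little water, avoiding OCT compound because its polymers contaminate spectra.
2. I will cut sections about 15 µm thick and thaw-mount them on indium tin oxide slides, with both watering groups on each slide.
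3. I will dry them promptly under vacuum, leave them unwashed, and photograph them so that I can outline the tissue zones.
4. I will spray a matrix suited to small acids, such as 9-aminoacridine, in light passes to limit spreading.
5. I will calibrate the low mass range and image in negative mode at 50 µm, including some bare slide as background.
6. I will match deprotonated ions by accurate mass, treat the names as provisional, and compare zones using plants as replicates.

One spare section goes first. If the acids follow the anatomy and are absent from cracks and the surrounding slide, I will run the rest.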